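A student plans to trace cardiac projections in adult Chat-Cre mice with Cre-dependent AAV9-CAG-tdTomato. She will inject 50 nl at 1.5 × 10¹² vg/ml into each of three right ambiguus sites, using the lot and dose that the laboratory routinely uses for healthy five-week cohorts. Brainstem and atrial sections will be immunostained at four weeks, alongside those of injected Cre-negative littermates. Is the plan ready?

Leaky expression is a natural worry, but the littermates would reveal it.

Weeks of survival after dosing a vital region raise another question, since late harm escapes postoperative checks. AAV in the ventrolateral medulla can cause sudden toxicity at two to three weeks, ahead of tissue collection. The cause is unknown, and the concern attaches to concentrated virus or preparations untried over the full interval.

Neither applies here. Her three injections total about 2.3 × 10⁸ vg, at a titer already within the 1–2 × 10¹² vg/ml range reported to avoid toxicity and label cardiac ganglia. The same lot and dose are also tolerated beyond her endpoint. She should proceed as written, with ordinary daily monitoring, and perfuse at four weeks.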